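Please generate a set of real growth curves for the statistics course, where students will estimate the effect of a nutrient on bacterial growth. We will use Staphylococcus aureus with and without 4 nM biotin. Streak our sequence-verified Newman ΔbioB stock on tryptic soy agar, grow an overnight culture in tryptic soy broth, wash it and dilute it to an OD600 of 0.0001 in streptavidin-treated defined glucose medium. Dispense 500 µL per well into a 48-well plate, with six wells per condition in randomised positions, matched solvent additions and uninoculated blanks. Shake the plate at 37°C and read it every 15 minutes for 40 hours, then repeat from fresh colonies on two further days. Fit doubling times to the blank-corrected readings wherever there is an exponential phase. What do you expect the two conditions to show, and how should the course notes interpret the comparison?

Without BioB, these cells cannot finish making biotin, which they need for fatty acid synthesis, and the defined medium should offer no lipids to bypass that need. With 4 nM biotin I expect a stretch below the detection limit, then exponential growth and a plateau. Without it, I am fairly confident the readings will stay close to the blanks.

Could carryover from tryptic soy broth produce a second curve? Washing removes dissolved biotin, and although internal stores may support several divisions, even six doublings from 0.0001 reach only about 0.006, barely detectable. Reversion is no real concern with a verified deletion. Leftover streptavidin could bind the supplement, but I take the treatment to include its removal, and failure would be obvious in the first supplemented wells. Evaporation over 40 hours should be tolerable at 500 µL, and randomisation keeps it from favouring either condition.

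The risk I take seriously is that the experiment works perfectly and leaves the students only one doubling time. A flat trace has no exponential phase, and fitting the logarithm of blank-corrected noise yields meaningless numbers. Dropping those wells would hide the entire effect. Intermediate biotin concentrations might give more curves, but they could change the plateau more than the rate, and the existing comparison already has an effect that can be estimated.

I will run the protocol as written and make the comparison the difference in blank-corrected OD600 at a fixed time, 24 hours, with the three days as the independent replicates. Doubling times will be reported only where growth is measurable. Provided the curves look as I expect, the notes will say that this mutant requires biotin for detectable growth, that its doubling time without biotin cannot be estimated, and that the result does not show biotin speeding the growth of wild-type S. aureus.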